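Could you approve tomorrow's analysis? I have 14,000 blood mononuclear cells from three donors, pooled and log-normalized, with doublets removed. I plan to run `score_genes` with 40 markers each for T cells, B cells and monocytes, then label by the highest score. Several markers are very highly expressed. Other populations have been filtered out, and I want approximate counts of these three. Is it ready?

You are comparing scores that can rise for a reason other than identity, so it's worth asking whether that could decide the winner. In brain MRI, a small contribution from myelin density can switch the preferred explanation of a signal, because the candidate patterns are so alike.

Your extra contribution comes from abundant markers, which binned controls match poorly, leaving each list with an offset. To change a label, though, the offsets must outweigh the biological gap between scores. That happens with naive and memory B cells, which can collapse into one label and call for expression-matched controls.

Your three classes are distinct lineages. Their markers differ sharply enough to tolerate the offsets, and ordinary scoring typically gives balanced accuracy above 0.9. Run it as written, take the highest score, and count the cells.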